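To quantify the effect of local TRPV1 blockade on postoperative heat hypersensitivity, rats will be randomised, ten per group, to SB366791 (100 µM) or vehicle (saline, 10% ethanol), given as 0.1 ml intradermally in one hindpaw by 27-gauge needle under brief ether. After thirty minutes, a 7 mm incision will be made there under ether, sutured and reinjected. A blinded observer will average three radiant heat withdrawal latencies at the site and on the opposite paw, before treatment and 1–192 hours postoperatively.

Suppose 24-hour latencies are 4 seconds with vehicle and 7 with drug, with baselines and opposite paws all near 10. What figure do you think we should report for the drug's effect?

The straightforward figure is a 3-second increase in withdrawal latency over vehicle. Incision shortens latency from 10 to 4 seconds in controls and from 10 to 7 with the drug, so the drug removes half of a 6-second deficit.

The main thing that could undermine this is the vehicle, because ethanol can sensitise TRPV1. If much of the control deficit came from the injection, the antagonist would be partly credited with blocking an artefact. That would require ethanol's effect to remain substantial a day later. Each injection contains only about 10 µl of ethanol, which diffuses away and is cleared long before 24 hours, whereas an incision readily accounts for hypersensitivity of this size. Both groups also share the needle injury, injection volume and brief ether exposures. Lingering sedation or a general loss of heat sensitivity would lengthen latencies in the opposite paws, and these remain near 10 seconds.

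The straightforward reading holds. Report that local SB366791 lengthened withdrawal latency by 3 seconds relative to vehicle at 24 hours, corresponding to a 50% reduction in postoperative heat hypersensitivity, calculated as (7 − 4)/(10 − 4). Give the difference with its 95% confidence interval, using each rat's mean of three readings as one observation, with ten rats per group. Relief at this time point is partial, since treated paws still withdraw about 3 seconds sooner than at baseline.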